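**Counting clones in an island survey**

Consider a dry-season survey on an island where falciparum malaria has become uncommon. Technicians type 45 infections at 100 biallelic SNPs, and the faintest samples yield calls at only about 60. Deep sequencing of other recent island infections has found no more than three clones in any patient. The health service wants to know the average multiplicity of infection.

Such data arise when infrequent bites leave most people with one clone, and scant DNA leaves gaps in its genotype. Given a generous maxCOI, THE REAL McCOIL's categorical method can assign very high counts to these entirely homozygous samples, especially those with many gaps or minor alleles, inflating the average. Set maxCOI to the locally supported maximum, here three, and start M0 within it. Because the evidence is simulated, refit with other caps and starts. Discount jumps in homozygous samples, but raise the cap if heterozygosity in samples reaching it supports more clones.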